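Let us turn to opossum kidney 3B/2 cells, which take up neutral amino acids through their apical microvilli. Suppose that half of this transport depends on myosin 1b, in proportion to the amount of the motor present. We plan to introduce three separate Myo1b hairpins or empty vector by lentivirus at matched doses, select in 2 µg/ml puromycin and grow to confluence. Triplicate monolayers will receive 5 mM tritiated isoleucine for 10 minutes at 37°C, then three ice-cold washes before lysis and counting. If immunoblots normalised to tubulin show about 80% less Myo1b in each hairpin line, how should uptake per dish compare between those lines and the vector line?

I first ask what the counts represent. They measure tritium retained by the monolayer, whether as free isoleucine or in protein, plus a little trapped medium that three cold washes should largely remove. If half of transport scales with Myo1b and 20% of the motor remains, the surviving fraction is 0.5 + (0.5 × 0.2), or 0.6.

Could the assay hide that difference? At 5 mM, the carriers are probably near saturation, which suits a measurement of transport capacity because the rate then follows the number of working carriers. Ten minutes may extend somewhat beyond the initial linear phase, and diffusion adds some background. Both would shrink the difference, but erasing it would require near equilibration or mostly passive entry. Isoleucine crosses lipid poorly and these cells take it up actively, so I expect modest compression at most.

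Could the procedure lower uptake even if Myo1b were irrelevant? Sick cells, damaged microvilli or fewer cells per dish would all reduce counts. However, the vector line receives the same viral dose and selection, and all lines are assayed at confluence. Empty vector does not control for hairpin expression itself, but three different sequences are unlikely to cause similar off-target damage amounting to a 40% loss. Without a Myo1b effect, I would expect values near the control, perhaps with one outlying hairpin. Protein per dish and uptake of an unrelated apical substrate could confirm that the cells remain healthy, but nothing here suggests general impairment.

I therefore expect all three hairpin lines to take up about 60% as much isoleucine per dish as the vector line, a fall of roughly 40%, or slightly less if background and nonlinearity contribute.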